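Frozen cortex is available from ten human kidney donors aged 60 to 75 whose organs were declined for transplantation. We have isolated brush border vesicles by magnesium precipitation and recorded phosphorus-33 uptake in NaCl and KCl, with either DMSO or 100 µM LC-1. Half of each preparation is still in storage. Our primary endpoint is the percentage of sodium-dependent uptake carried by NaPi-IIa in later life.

A quick calculation from the existing counts could make NaPi-IIa look up to twice as important as it is. Despite its published description, LC-1 suppresses all three SLC34 members, so it adds some 20–40 points of NaPi-IIb/c activity to a share that may be only about 40% at this age. Those expectations rest on few kidneys, so each donor needs a direct measurement.

The stored halves will receive vehicle, selective NaPi-IIa blockade with BAY-767, or LC-1 in a single session. After titration up to 100 µM, we will collect triplicate ten-second uptakes in both salts, holding DMSO at 1%. The NaCl-minus-KCl differences will be called V, S and P, in that order.

The primary endpoint will be 100 × (V − S)/V, summarized by sex. Secondary endpoints will be combined NaPi-IIb/c, 100 × (S − P)/V, and non-SLC34 uptake, 100 × P/V. Estimates will be marked provisional wherever inhibition has not plateaued.

For any donor who cannot be retested, the original LC-1 result will appear as total SLC34 activity.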